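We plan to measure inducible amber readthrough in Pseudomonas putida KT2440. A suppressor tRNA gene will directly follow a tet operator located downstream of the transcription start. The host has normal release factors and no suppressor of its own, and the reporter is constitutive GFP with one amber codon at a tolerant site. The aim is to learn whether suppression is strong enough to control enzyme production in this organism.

**Design amendment.** A dark culture would not show that this host is unsuitable. In E. coli, supP loses its function when joined to the transcribed operator of the LldR promoter, despite the cell's ability to remove natural leaders with RNase P. An intervening hammerhead ribozyme rescues it. Whether our host and operator behave alike is open, so we will also build a version with a hammerhead after the operator. Its 5′ arm will complement the start of the tRNA, and it will cleave just ahead of the first tRNA nucleotide.

**Outcome.** We will divide fluorescence by optical density, with and without inducer, for the direct fusion, the ribozyme version, a constitutive suppressor and a suppressor-free control. The last defines background. Uninduced signal above that background is leak. These values reveal a failed cassette but not its mechanism.

**Decision rules.** If no strain responds, we will troubleshoot the assay. If only the constitutive suppressor works, we will reexamine the promoter and ribozyme. A fusion with ample induced signal and tolerable leak will be retained. If it is weak and the ribozyme version works, we will proceed with the ribozyme.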